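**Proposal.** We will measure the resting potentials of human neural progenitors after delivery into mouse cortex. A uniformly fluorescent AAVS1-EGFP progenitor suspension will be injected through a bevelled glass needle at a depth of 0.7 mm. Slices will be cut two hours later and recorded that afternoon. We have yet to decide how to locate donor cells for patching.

**Review.** Fluorescence is the obvious guide, provided that it still covers the population when you sample it. Cells can carry a gene without showing it, as when cultures given several plasmids express only some of them. In long-term grafts, EGFP can be silenced as progenitors become neurons, so green targeting may miss mature cells and understate the graft's development.

That loss needs differentiation and time. Your cells go in uniformly fluorescent and are recorded within hours, too soon either to become neurons or to clear the stable EGFP they already contain. Locate them by green fluorescence and patch them in the ordinary way.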